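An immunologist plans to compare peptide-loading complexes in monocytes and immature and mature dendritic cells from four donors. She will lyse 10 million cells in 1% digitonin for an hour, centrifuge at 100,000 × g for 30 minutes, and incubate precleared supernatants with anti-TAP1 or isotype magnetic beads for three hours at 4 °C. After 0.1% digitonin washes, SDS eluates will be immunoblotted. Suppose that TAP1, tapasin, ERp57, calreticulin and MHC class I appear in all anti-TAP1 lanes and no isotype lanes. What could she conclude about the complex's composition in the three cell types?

Digitonin isolation of the peptide-loading complex was established largely in B lymphoblastoid lines. It relies on the detergent dispersing ER membrane while sparing protein contacts, on the proteins surviving in the lysate, and on specific antibody capture. The question is whether primary myeloid cells meet those conditions.

Incomplete solubilisation could let TAP1 carry down membrane fragments containing abundant bystanders such as calreticulin and ERp57. To explain the result, however, substantial membrane would have to survive an hour in 1% digitonin and then escape pelleting at 100,000 × g. That is unlikely with ten million cells in an ordinary lysis volume, and nothing suggests that myeloid ER is unusually resistant. Some lipid will remain around TAP, but vesicles should be removed, and the washes retain detergent. The detected proteins also have well-established contacts within the complex. Blotting for an unrelated ER membrane protein would be optional confirmation.

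Monocytes and dendritic cells do differ from lymphoblasts in their abundant proteases and Fc receptors. Proteolysis would mainly remove bands, yet every component is recovered. Fc-mediated or other nonspecific capture should also appear with matched isotype beads, yet those lanes are blank after preclearing. Neither difference undermines this result.

She can conclude that TAP1 associates with tapasin, ERp57, calreticulin and MHC class I in monocytes and in both immature and mature dendritic cells, so all three share these core components of the peptide-loading complex. The presence of the bands does not establish equal amounts or stoichiometry, or exclude additional partners that were not probed.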